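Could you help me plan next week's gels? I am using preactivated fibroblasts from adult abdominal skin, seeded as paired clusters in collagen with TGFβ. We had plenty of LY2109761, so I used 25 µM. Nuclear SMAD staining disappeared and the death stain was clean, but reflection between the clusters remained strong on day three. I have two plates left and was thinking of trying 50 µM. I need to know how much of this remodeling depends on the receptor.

Reflection rises when cells gather and align collagen, whatever prompts them to pull. TGFβ is one prompt, and LY2109761 at around 20 µM can be another, acting through MEK–ERK while SMAD remains off and cells survive. Near 2 µM it can suppress remodeling, so spend your plates on lower doses.

1. Set up vehicle (C) and TGFβ (T) controls, and confirm that they separate.
2. Test 0.25, 0.74, 2.2, 6.7 and 20 µM, plus your original dose, added 90 minutes before TGFβ. Keep DMSO identical and within 0.2%.
3. Duplicate those doses without TGFβ. A signal above C implicates the drug.
4. For each drug-plus-TGFβ signal D, calculate (T − D)/(T − C). Look for inhibition that rises and then falls before fitting anything.
5. Report dependence at the lowest dose that silences SMAD and suppresses remodeling without raising death or phospho-ERK over total ERK.
6. If there is a rebound, try nontoxic PD0325901 afterward. It also blocks TGFβ-driven remodeling, so steps 2 and 3 remain decisive.

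The evidence for these doses is narrow, so trust your own curve.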